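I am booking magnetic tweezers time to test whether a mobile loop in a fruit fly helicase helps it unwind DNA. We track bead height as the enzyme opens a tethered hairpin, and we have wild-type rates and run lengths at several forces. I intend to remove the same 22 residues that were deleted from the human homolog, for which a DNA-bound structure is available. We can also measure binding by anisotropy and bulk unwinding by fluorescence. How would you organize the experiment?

The usual design compares wild type with the borrowed deletion, but it cannot distinguish loss of the loop's body from loss of a DNA-contacting hinge at its boundary. Either could produce slow, short runs, however many traces you collect. Normal anisotropy would not settle it, because other contacts can maintain affinity while DNA is poorly positioned. Nor would recovery at high force, since an easier substrate could mask either defect.

Most of your effort should therefore go into the choice of proteins.

1. Inspect both ends of the 22-residue segment in the DNA-bound structure. Flag nearby residues that touch DNA and identify them in the fly protein.
2. Build the principal mutant by removing only the disordered, poorly conserved center, with all flagged residues retained.
3. If you keep the human-style deletion, give it a companion that differs only by restoration of the suspect boundary residue. With no clear candidate, shorten the deletion at one end and, separately, at the other.
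4. Make a single alanine substitution for each suspect, leaving the loop otherwise complete.
5. Use the bulk assay to titrate all proteins over about a thousandfold range, noting the concentration that gives equal unwinding in a fixed time. Then compare their rates and run lengths in the tweezers at matched force and ATP concentration.

Should the central deletion and the restored construct unwind well while the alanine mutant falters, attribute the defect to the hinge. The body is then dispensable under those conditions. Should deletions that preserve the hinges remain defective, check folding, for example by circular dichroism and thermal melting. A folded, defective protein suggests a real contribution from the body. Follow that up by changing its conserved residues together, as single changes can miss redundancy.

Keep the conclusion to the substrate and forces tested. Other activities of this helicase need their own comparison.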